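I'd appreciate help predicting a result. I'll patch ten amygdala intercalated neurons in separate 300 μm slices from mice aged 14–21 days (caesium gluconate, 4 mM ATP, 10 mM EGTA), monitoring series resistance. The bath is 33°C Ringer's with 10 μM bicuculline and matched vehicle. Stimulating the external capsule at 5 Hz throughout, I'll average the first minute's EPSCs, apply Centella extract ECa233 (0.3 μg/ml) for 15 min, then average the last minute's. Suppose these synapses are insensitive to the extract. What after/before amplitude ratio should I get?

The detail that stands out is 5 Hz stimulation throughout. Over roughly 17 minutes, that delivers about 5,000 stimuli, whereas stable EPSCs are usually monitored at 0.05–0.1 Hz. Such a long train tends to deplete vesicle pools and can induce long-term depression, especially in young tissue.

Could the depression finish early enough to affect both averages equally? The fast component will, but your baseline contains the largest early responses, and slower depression keeps developing for minutes. Pipette ATP and EGTA may limit postsynaptic rundown and plasticity, but neither protects the presynaptic terminals, and series resistance can stay steady while release falls.

So expect a ratio below 1 even with an inactive extract. Something like 0.4–0.8 is plausible, though that is only a rough guess. All ten cells share the bias, so it could look like convincing inhibition.

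Stimulate at 0.05–0.1 Hz, obtain a stable 5–10 minute baseline, and interleave vehicle-only recordings of equal duration. If you need 5 Hz, compare the extract's ratio with that of identically stimulated vehicle controls.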